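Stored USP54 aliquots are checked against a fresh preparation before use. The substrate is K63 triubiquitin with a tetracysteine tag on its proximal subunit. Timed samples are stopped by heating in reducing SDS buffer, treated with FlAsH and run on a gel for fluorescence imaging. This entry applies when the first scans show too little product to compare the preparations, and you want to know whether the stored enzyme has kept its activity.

The usual response is to add more enzyme, which has the flaw that it can mask interference from a label. That happens when USP54 digests chains already labeled with FlAsH, since the dye impairs it. Such assays call for TAMRA–maleimide on a single proximal C-terminal cysteine. Here, however, FlAsH arrives after the enzyme has been denatured and cannot have slowed the reaction. Keep the substrate and titrate normally.

1. **Prepare one substrate mix.** Use 3 µM chains in PBS with 5 mM DTT at room temperature. A shared mix ensures that both preparations encounter the same tag and buffer.

2. **Find a useful dose with the fresh enzyme.** Try 300 nM and go higher if turnover remains slight. You need a clear decline in the trimer band to fit a curve.

3. **Run the stored enzyme at that same dose.** Measure its protein concentration first, so that a dilution error is not mistaken for damage.

4. **Withdraw samples at zero and across 1 to 60 minutes.** Include early points, because two reactions that have both finished look alike whatever their speeds.

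5. **Stop every sample before adding dye.** This order keeps FlAsH away from working enzyme. Give all samples the same labeling treatment so that their intensities are comparable.

6. **Resolve on a 4–12% Bis-Tris gel, scan and then stain with Coomassie.** Fluorescence shows only species that retain the tag, while the stain reveals the rest. Persistent diubiquitin is normal because it is a slower substrate.

7. **Fit each decay.** Model the proportion of intact trimer as exp(−k_obs·t), and repeat the reactions to gauge scatter. These are apparent rates, suitable for comparison under matched conditions.

8. **Take the comparison at face value.** If the stored aliquot is reproducibly slower, it is less active than the fresh preparation and should be replaced.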